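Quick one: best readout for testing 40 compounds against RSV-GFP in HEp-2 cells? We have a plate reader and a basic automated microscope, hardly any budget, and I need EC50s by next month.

Use the automated microscope to count GFP-positive cells against Hoechst. It is usually more sensitive than a plate reader, and nuclear counts flag toxicity for free.

Seed about 10,000 cells per well in 96-well plates. Next day, add eight threefold dilutions from 30 µM in duplicate, with DMSO constant at 0.5% or less, and infect at an MOI around 0.1. Fix at 48 hours and image at 4x or 10x. Syncytia confuse cell counting, so use total GFP area if fusion is extensive.

First run one plate of infected, uninfected and ribavirin controls on both instruments. Dying syncytia may lose GFP and mask inhibition, so if infected wells show many GFP-negative clusters of nuclei, fix earlier or score those as infected too. If the reader gives a Z′ above 0.5, use it for speed, with black plates and PBS replacing the medium.

Fit four-parameter curves, then repeat hits alongside uninfected cells to get CC50s.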